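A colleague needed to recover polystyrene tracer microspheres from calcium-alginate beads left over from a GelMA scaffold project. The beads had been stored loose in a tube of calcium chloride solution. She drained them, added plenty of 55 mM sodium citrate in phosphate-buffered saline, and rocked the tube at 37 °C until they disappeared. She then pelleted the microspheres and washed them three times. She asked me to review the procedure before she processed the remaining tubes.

Her procedure is sound, and she can use it for the rest.

Citrate removes calcium crosslinks but leaves alginate chains intact. That becomes a problem when the particles are embedded in crosslinked GelMA, where long chains can remain for days, probably because the network holds them back. For that job, one would first shorten the alginate by heating its solution.

These beads were loose in a tube. Once the calcium is captured, the chains are already in the surrounding liquid, with no network to cross, and they leave when she removes the supernatant. Days spent shortening alginate would gain her nothing.

She should keep using excess citrate, allow about 20 minutes for dissolution, and then centrifuge and wash as before. Large beads may need longer. Reports on alginate removal are mixed between laboratories, so the timing may not hold everywhere, and she should check a drop of the resuspended pellet under the microscope. If gel fragments still hold microspheres together, she can repeat the soak with fresh citrate.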